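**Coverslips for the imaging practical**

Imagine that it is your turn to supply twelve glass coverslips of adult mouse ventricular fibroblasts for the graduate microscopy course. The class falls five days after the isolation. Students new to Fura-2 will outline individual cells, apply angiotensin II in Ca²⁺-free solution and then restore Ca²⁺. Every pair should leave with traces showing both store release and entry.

Demonstrators usually seed lightly to make outlining easy, but this produces myofibroblast-like cells with weaker release and no measurable entry. Aim above about 300 cells/mm².

1. Pre-plate one heart's ventricular non-myocytes in a 25 cm² flask (medium 199, 10% fetal calf serum, 0.1 µM insulin, antibiotics). Change the medium after two hours to clear unattached material.
2. At 24 hours, trypsinize, wash and bring to 1,000 cells/µL, so that one drop carries enough cells.
3. Spot 10 µL onto dry glass, which limits spreading. Stay within about 6 mm, giving roughly 350 cells/mm² if all attach.
4. Incubate humidified for 1–2 hours before adding 1–2 mL of medium, so that cells attach while still confined.
5. Substitute 0.01% bovine serum albumin for serum at least 24 hours before class to remove serum stimulation.
6. On the day, load with 5 µM Fura-2 AM (30 minutes, room temperature).
7. Steer students away from any sparse fringe, where they would miss entry, and have them outline cells in the crowded middle.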